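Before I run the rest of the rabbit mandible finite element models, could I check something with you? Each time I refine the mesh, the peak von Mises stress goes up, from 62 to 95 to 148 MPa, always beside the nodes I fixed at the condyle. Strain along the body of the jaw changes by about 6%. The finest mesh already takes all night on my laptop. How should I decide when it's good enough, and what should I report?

Your mesh is probably close to good enough already. The climbing peak looks like a stress singularity caused by rigidly fixing nodes, so it will keep rising however far you refine.

Judge convergence on the quantities you will interpret. Choose a few anatomical regions well away from constraints and load points, and compare their volume-weighted mean principal strains across your three meshes. A change below about 5% between substantial refinements is a common criterion. If your 6% spans all three and the last step is smaller, use the middle mesh. If it is the last step alone, try one more run, refining only the regions of interest and coarsening elsewhere. Use quadratic tetrahedra if you aren't already, as linear ones are too stiff. Even 6% is tolerable if the differences between your models are several times larger.

If you need stresses at the condyle itself, replace the fixed nodes with a distributed coupling over the joint surface, or model contact with a compliant disc.

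Report element type and counts, material properties, loads, constraints and the regional results for each mesh. Give regional means and perhaps the volume-weighted 95th percentile stress instead of the maximum. State that you excluded a zone around the constraints, and keep that zone the same physical size across refinements and anatomically equivalent across models.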